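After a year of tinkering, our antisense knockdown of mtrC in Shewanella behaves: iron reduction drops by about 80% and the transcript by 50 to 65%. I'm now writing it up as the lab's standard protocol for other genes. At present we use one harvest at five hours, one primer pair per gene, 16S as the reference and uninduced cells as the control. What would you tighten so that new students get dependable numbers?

I would first change the control to induced empty vector, because uninduced cells can leak antisense and miss inducer effects. Then I would specify the following:

- Require two primer pairs with 90 to 110% efficiency, neither wholly inside the antisense fragment, where they also detect antisense. Give the main pair one primer inside and one outside, since downstream RNA can survive and hide knockdown. That may not hold in Shewanella, so check with the second pair downstream and report each separately.
- Replace 16S, which is too abundant and long-lived, with two references validated under your conditions, perhaps gyrB and recA.
- Run a time course for each new gene, say one, three and five hours, then fix harvest density and oxygen conditions.
- Use three independent cultures, immediate RNA stabilisation and no-RT controls.
- Require a protein or phenotype readout, since mRNA can understate translational silencing.

Have each student reproduce your mtrC result first, then keep that strain as the positive control.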